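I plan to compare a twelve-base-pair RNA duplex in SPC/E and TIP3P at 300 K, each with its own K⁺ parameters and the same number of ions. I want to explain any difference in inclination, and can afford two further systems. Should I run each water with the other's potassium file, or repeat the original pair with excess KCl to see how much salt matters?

Your original pair differs in two respects at once. In such a design, adding more of one component tells you little about the consequence of changing its kind. A response can flatten out with dose while the height of the plateau still depends on what is being added.

RNA inclination behaves this way. It levels off once counterions compensate about two-thirds of the charge, yet remains sensitive to their parameters. A modest response to KCl could persuade you to dismiss the ions and give water too much credit.

So exchange the potassium files. The version made for SPC/E binds more in the major groove and at phosphates, and is the likely main reason for higher inclination in that water. Keep box size and ion numbers equal across all four systems, and omit two base pairs at each end from the averages. Within each water, subtract the inclination with TIP3P ions from that with SPC/E ions. The mean of those two differences is the ion effect, and the remainder of the original gap is the water effect. Count contact cations too, out to the first minimum in their distance distribution, near 3.5 Å, to check that binding follows the file.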